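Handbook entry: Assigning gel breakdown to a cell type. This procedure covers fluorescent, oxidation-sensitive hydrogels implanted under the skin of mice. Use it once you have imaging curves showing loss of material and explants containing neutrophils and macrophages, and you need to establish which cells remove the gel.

The usual approach depletes neutrophils and credits other cells if degradation continues. However, a few survivors may supply enough oxidant.

1. Count implant neutrophils early and late, because blood counts can hide survivors.
2. Compare gp91phox-deficient mice with matched controls, because disabling the oxidative burst can nearly stop degradation that depletion barely slows.
3. Irradiate, transplant stem cells, and sample implants throughout recovery, because breakdown resuming as neutrophils return implicates them.

Until then, record their role as unresolved. These tests rest on limited evidence, and neither excludes macrophages.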